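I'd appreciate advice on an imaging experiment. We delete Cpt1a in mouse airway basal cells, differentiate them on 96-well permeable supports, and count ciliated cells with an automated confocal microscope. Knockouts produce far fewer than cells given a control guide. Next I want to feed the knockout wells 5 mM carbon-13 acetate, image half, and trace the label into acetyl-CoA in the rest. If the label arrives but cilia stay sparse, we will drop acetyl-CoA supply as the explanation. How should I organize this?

Your most important wells are missing: control-guide cells given acetate. Even with pH corrected, 5 mM acetate or citrate can stop airway cells differentiating. Feedback on fatty acid oxidation is a possible cause, but it is unproven, so you cannot assume knockouts escape the effect. The label could arrive and cilia stay sparse even if your hypothesis is right.

First, use unlabeled acetate to image control cells (V), knockouts (I), supplemented controls (S) and supplemented knockouts (B). Use three or more independent cultures, balance sodium and pH, and fix baseline wells on day 0.

Second, let each letter represent the group's mean log ciliated fraction, handling zero counts consistently. Compute (S − I)/(V − I), which approximates the best recovery you could see. Then compute actual recovery, (B − I)/(V − I). If the first number is close to zero, the second cannot reject a shortage.

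Third, if acetate impairs the controls, run a dilution series across the plate. Retry the rescue at a concentration that preserves ciliation, and save tracing and pool measurements for that condition. You may find no concentration that is both tolerated and effective.

Fourth, ask whether cutting cytosolic supply mimics the knockout. Treat control cells from airlift with either the SLC25A1 inhibitor benzenetricarboxylate at 2 mM or the ATP citrate lyase inhibitor SB204990 at 60 µM. Neither starting dose is validated. Image around day 10, recording cell health too.

Fifth, stain for histone acetylation, since ACSS2 may keep the pool filled. Accept a negative only after confirming depletion and trying knockdown or BMS-303141. Healthy cells with fewer cilia fit a cytosolic shortage. Depleted cells with normal cilia point toward alternatives such as glycosylation. The mitochondrial pool remains untested either way.

Supply blockade reduces ciliation in some labs but not others, and acetate suppression has limited support, so verify each on your platform.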